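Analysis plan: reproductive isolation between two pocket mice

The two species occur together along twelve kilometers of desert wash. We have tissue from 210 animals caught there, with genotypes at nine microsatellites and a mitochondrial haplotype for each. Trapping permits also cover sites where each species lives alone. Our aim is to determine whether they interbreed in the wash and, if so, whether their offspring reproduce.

The natural first move is to run NewHybrids, count the hybrids, and read backcrosses as proof of fertility. Yet with nine loci, roughly twenty of these mice could receive hybrid labels even under complete isolation. Repeated mutation to the same allele size is the likely reason, and high posterior probabilities cannot exclude it. We will therefore treat the existence of hybrids as the hypothesis under test.

1. Pure populations of each species will be sampled beside the wash and far from it.
2. The main analysis will measure our false positive rate, since the rough expectation of one in ten derives from sparse evidence at a 0.5 cutoff. Parental, F1, F2 and backcross genotypes will be simulated from the references and classified with our real priors and cutoff. We will calculate f = parentals called hybrids / parentals simulated. Only an observed count above 210 × f, beyond sampling variation and uncertainty in f, will count as evidence.
3. Individual assignments will be compared with Structure at K = 2. That program overlooks some hybrids, so mice flagged solely by NewHybrids will remain unresolved.
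4. We will vary the input by removing references and analyzing subsets. An assignment that depends on which other mice are included will not be trusted.
5. Candidates and references will be genotyped at thousands of SNPs. A recent hybrid should be admixed and sit between the parental clusters on the principal component that separates them.
6. With populations ordered as distant A, wash A, wash B and outgroup, we will estimate D = (ABBA − BABA)/(ABBA + BABA) and assess it by block jackknife. Continuing exchange in the wash predicts D above zero. Equal sharing inside and outside points to ancient exchange or none. Mitochondrial discordance alone cannot show present mating.

Unconfirmed animals will be described as putative hybrids, with no conclusions about fertility or incomplete isolation. An absence of SNP admixture in shared habitat will support strong isolation.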